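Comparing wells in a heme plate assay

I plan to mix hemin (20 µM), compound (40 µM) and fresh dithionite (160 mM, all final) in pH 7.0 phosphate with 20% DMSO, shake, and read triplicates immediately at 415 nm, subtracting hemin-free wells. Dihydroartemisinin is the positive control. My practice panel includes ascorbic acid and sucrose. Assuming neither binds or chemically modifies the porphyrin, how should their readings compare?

My first thought is that ascorbate is a reductant and sucrose isn't, so ascorbate might shift the Soret band by converting ferric heme to ferrous heme without binding it. But I have 160 mM dithionite against 20 µM hemin, an 8,000-fold excess, and 4,000 times as much dithionite as ascorbate. Dithionite is also much the stronger reductant and should finish the job within seconds. That leaves ascorbate essentially nothing to reduce.

Could shaking exhaust the dithionite and let ascorbate matter again? Air-saturated solution holds roughly 0.25 mM oxygen, so even ten complete reaerations would consume only a few percent of it. I would need prolonged air exposure or badly decomposed stock, and neither fits a fresh solution read immediately. Dithionite oxidation does generate acid, but equally in both wells, and 40 µM ascorbic acid adds negligibly to that. Neither compound absorbs appreciably at 415 nm, and the hemin-free wells remove any dithionite background.

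I therefore expect ascorbic acid and sucrose to give the same corrected reading within pipetting error, both matching hemin plus dithionite with vehicle alone. Both should score as negatives, while dihydroartemisinin, which reacts with ferrous heme, should stand apart from them.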